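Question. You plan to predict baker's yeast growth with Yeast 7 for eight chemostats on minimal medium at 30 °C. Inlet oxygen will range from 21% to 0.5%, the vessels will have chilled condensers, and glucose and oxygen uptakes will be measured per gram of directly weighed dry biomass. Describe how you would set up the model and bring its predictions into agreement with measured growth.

Model answer. Converting optical density to biomass often distorts specific rates, but direct weighing removes that concern.

What matters more is that the series progressively closes off the network's main source of energy while the solver is still told to maximize growth. An optimizer treats every listed reaction as real. When a legitimate route is restricted, it recruits whatever else raises the objective, including steps entered in error. Such errors can stay invisible while resources are ample.

Here the restricted route is respiration. Yeast 7 is known to offer an escape, a loop through a mitochondrial aspartate transport reaction that lacks known literature support, and that probably supplies energy without respiration. Growth will be overpredicted in the vessels poorest in oxygen, inviting the false conclusion that those cells spend more on maintenance.

I would therefore constrain glucose (r_1714) and oxygen (r_1992) to their measured uptakes, entered as negative fluxes. Since that is not enough, I would also set the bounds of the transporter, r_1117, to (0, 0) in all eight conditions, leaving the genuine aspartate-glutamate exchanger open. Plotting predicted minus measured growth against the glucose-to-oxygen uptake ratio, with and without the block, should show the excess shrinking at high ratios.

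If some remained, I would fix growth at its optimum in the worst condition, minimize total absolute flux, and trace any surviving loops, blocking unsupported reactions singly and rerunning every condition. Only then would I tune ATP maintenance.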